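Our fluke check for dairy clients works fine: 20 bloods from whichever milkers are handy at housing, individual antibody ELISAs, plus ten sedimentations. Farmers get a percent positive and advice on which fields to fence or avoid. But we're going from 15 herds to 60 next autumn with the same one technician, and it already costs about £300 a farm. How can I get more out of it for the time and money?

I'd switch to one bulk tank antibody ELISA per herd, posted in with preservative or taken through milk recording. All 60 fit in duplicate on two plates. It can miss herds with under roughly a quarter of cows positive, so follow up negatives with a suspicious history.

Spend some of the savings on choosing better animals. Handy milkers have grazed all over the farm and, if untreated, can stay positive for years from infection as heifers, so neither they nor the tank say much about which fields are risky. In positive herds, and wherever youngstock graze separate wet ground, bleed about ten first-season grazers per grazing group, two to four weeks after housing. Positives then mean infection this year on known fields. Have the farmer mark each group's grazing on a map, and walk the implicated wet patches before recommending fencing. For milking paddocks, test milk from first-lactation heifers that were negative at turnout and have grazed nowhere else since.

Drop the routine individual sedimentations, which take up the most bench time. Where a dosing decision needs evidence of current infection, run one composite of 5 g from each of ten animals, about 12 weeks after housing. Ask for abattoir liver reports too, since they're free.

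Farmers lose the percent positive but gain a yearly trend and better field advice. If you can, run tank samples alongside your current 15 herds' bloods first to see how they compare.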